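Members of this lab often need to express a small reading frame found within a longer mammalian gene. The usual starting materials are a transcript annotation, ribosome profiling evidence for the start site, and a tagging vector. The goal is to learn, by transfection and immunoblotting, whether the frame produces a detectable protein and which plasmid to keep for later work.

1. Clone the ORF both with its Kozak context alone and with everything upstream to the transcript's 5′ end. The minimal insert looks efficient, but ribosomes may skip its start and make nothing detectable. Native sequence can more than repay the cost of extra AUGs.

2. Make a third version with the long leader's AUGs mutated. They still repress, so this version may yield most. Keep the intact leader for regulatory questions.

3. Hold the 3′ sequence constant, because it can also change output.

4. Measure protein and mRNA in cells by the delivery route you will use later. A leader that helps after DNA transfection may help less as mRNA and hinder in an extract.

5. If a band is missing, tag a downstream product in another frame. More of that product at similar mRNA levels suggests scanning past your start.

6. Mutate the ORF's start codon to verify any band.

7. Finish this comparison before declaring the protein unstable or untranslated. The effect is thinly documented and many ORFs work alone, so each gene needs its own check.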